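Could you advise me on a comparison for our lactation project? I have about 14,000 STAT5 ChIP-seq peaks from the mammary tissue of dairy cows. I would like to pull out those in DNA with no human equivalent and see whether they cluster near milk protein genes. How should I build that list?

Build it from peaks that fail two independent alignments. Run cow-to-human liftOver at minMatch 0.1, then look up all the peaks in Ensembl's mammalian EPO alignment, matching assemblies first. Accept an EPO placement if any base pairs with a human base. List only the peaks that neither places.

However loosely you set liftOver, it cannot find what its chains omit, so its rejects include many alignable peaks that would contaminate your clustering test. EPO has omissions too, but partly different ones, so it helps even if it maps no more peaks overall.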